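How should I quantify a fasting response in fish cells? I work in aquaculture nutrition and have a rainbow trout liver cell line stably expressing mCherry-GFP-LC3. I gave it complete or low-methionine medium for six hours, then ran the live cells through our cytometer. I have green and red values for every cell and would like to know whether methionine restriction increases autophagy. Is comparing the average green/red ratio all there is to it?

Best answer: Look at the two colours individually first. GFP goes dark in acidic autolysosomes, and mCherry is broken down afterwards. In some cells the two losses are almost equal at six hours, so dividing them erases most of a real response.

Make a trout line with mCherry-GFP but no LC3, and put it through identical media on the same plates. That matters because restricting methionine may change reporter levels regardless of autophagy. Then, for each colour, work out:

R = (restricted/complete median in LC3 cells) ÷ (restricted/complete median in control cells).

Your formation score is 1 − R(GFP), and your degradation score is 1 − R(mCherry). If both exceed the variation among complete-medium wells across at least three independent experiments, that supports increased flux through to breakdown. Green loss alone suggests that breakdown is lagging.

Results vary even between mammalian labs, and cooler fish cultures may have different timing. Run a starvation time course to see when each colour falls, and check that bafilomycin A1 largely prevents it. If red stays constant under your treatments, the per-cell ratio is still useful.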